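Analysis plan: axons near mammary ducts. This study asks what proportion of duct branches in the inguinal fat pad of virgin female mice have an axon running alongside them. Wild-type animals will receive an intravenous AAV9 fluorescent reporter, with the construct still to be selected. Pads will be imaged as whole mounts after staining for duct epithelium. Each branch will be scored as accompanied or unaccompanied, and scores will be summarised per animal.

A quick count using hSyn1 could score innervated ducts as unaccompanied. That promoter can miss TH-positive and CGRP-positive axons in inguinal fat despite their synapsin content, and anti-GFP amplification does not restore them. We will therefore use EF1α, which labels both with less non-neuronal signal than CAG, at 1e12 vector genomes per mouse for four weeks. Counterstains will identify the fibres. Findings differ among laboratories, and periductal coverage is uncertain, so scoring will begin only after a pilot confirms reporter overlap with each stained class beside ducts.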